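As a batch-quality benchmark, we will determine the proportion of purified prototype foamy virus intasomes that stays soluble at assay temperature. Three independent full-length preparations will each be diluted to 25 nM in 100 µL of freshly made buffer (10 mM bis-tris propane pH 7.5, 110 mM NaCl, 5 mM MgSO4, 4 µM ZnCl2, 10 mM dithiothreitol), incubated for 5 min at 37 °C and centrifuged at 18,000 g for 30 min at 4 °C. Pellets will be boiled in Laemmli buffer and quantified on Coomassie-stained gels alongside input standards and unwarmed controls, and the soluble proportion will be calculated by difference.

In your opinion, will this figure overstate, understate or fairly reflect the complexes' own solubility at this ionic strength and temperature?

The buffer component worth considering is zinc, which can bridge proteins and precipitate them. Here it is present at 4 µM against 25 nM intasome, so there would be enough if it were freely available. However, the buffer also contains 10 mM fresh dithiothreitol, a 2,500-fold excess of a dithiol that binds zinc tightly at pH 7.5. Free zinc should be roughly nanomolar or lower, far too little to occupy the weak surface sites responsible for bridging. Any precipitation is therefore reasonably attributed to the complexes' behaviour at this salt concentration and temperature.

The measurement is also workable. Each sample holds 2.5 pmol of intasome, or roughly 0.4 µg of integrase, so a substantial pellet will be readily quantified by Coomassie staining against the input standards. The unwarmed controls show how much sediments through dilution and the cold spin alone, and three independent preparations give the batch variation.

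The figure should fairly reflect the proportion of complexes that stays soluble after five minutes under these conditions.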